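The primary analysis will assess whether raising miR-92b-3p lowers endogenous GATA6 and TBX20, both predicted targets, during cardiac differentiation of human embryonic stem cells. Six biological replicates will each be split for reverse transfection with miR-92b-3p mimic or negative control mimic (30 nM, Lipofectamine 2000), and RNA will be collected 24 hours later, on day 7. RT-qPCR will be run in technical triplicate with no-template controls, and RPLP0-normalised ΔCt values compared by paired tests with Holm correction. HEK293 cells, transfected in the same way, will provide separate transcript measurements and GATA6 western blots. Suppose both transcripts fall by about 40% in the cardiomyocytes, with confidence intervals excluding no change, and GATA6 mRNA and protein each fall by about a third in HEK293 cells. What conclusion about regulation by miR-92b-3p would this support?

The qPCR signal reflects each transcript's abundance relative to RPLP0. If miR-92b-3p had no effect, paired wells would give similar ΔCt values, since both receive the same lipid and RNA load.

General suppression from flooding cells with mimic is conceivable, but competition for Argonaute and transfection stress should be largely shared by the control, and a uniform fall in RNA would mostly cancel on normalisation. An artefact would need to shift both targets by about 0.7 cycles against RPLP0, only with the active mimic, and also lower GATA6 protein in another cell type. That is unlikely.

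Altered differentiation could also reduce both cardiac transcripts. However, 24 hours allows limited change in cell composition, and the GATA6 response in HEK293 cells requires no cardiac programme. TBX20 lacks that corroboration and could fall partly downstream of GATA6.

The results would support the conclusion that raising miR-92b-3p lowers endogenous GATA6 and TBX20 mRNA in these differentiating cardiomyocytes, with GATA6 repression extending to protein in HEK293 cells. The effect sizes fit ordinary microRNA repression and the target predictions. Claiming direct binding would require seed-site mutation, and claiming regulation at native microRNA levels would require inhibition or knockout.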